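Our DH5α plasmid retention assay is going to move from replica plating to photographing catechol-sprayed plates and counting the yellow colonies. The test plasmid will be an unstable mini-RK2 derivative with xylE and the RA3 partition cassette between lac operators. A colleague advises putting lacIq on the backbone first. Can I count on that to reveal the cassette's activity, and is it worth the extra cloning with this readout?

Yes. For this cassette, vector and host, lacIq lifts retention after 20 generations without selection from around 10% to roughly two thirds. Leave it out and your construct will behave much like the empty vector, although the cassette is functional. Some white colonies are therefore normal even when everything is working.

Changing the readout does not remove the need for it. In E. coli, xylE scoring agrees with replica plating and is faster, so the camera would simply record the same poor retention sooner.

Insert lacIq into the backbone of both the test plasmid and its empty partner. Check on the map that the two operators enclose the whole cassette, while xylE, the marker, the origin and the replication genes lie beyond them. Use medium without IPTG. Spread samples on antibiotic-free agar at the outset and after 20 and 40 generations, spray the grown colonies with 10 mM catechol, and record the yellow fraction. The empty partner should go mostly white early in the series. Do the extra cloning, and start imaging with that pair.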